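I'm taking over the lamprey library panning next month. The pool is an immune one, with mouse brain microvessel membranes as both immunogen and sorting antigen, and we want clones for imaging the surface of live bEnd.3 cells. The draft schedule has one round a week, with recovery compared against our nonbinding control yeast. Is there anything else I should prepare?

I need matrix plates before week one. This sort of pool can start out sticking around three times better to decellularized matrix than to cells, and control yeast on a monolayer would give me no warning.

I'll let bEnd.3 cultures deposit matrix with dextran sulfate, then remove the cells without enzymes. Yeast will visit that plate first, and only the unbound ones will move to live cells. Plain panning might get me much of the same enrichment, but I wouldn't see the matrix preference. I'll subtract every week from the start and chart fractional recovery on both surfaces.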